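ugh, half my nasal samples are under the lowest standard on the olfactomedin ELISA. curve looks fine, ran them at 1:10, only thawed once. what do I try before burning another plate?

Try them less diluted, using a couple of strips. With a good curve and half the samples reading, 1:10 is probably just too dilute, and one thaw is unlikely to matter.

Take two low samples and one that read well, and run them at 1:2, 1:5 and 1:10 with fresh standards and a blank. Also spike the low ones at 1:2 with a mid-range amount of standard. If recovery is 80 to 120% and the corrected values agree where readable, rerun at 1:2. If recovery is poor or corrected values rise with dilution, the mucus is interfering, so use the lowest dilution that recovers properly.

If the spike recovers but the samples stay blank, check their total protein and collection notes. Low protein suggests a poor or saline-diluted collection, while normal protein could mean respiratory rather than olfactory mucus. Olfactomedin also forms large polymers that can spin out with the gel, so blot a pellet under reducing conditions if you kept one. Check which family member the kit detects, too, since OLFM1 and OLFM4 aren't interchangeable.

If they're still low, concentrate them with a recovery control or move to a more sensitive kit. Report any remaining ones as below the quantification limit, because dropping them or entering zeros will bias your comparison.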